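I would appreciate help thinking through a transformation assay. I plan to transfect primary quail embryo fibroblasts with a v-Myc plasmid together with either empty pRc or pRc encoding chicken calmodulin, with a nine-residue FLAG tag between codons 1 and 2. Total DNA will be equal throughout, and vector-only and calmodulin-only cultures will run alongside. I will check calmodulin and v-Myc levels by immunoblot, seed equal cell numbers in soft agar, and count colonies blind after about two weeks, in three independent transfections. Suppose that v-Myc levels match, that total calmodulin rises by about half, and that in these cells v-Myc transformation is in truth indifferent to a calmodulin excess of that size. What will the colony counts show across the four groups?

The main thing that could separate your two v-Myc groups is an effect of the construct beyond its calmodulin activity. Calmodulin is roughly 0.1–0.5% of cell protein, so adding half again costs about 0.05–0.25% of the total, far too little to burden translation. FLAG adds about 1 kDa to a 17 kDa protein and has no recognised transforming activity. Promoter competition could matter by lowering v-Myc, but your matched blots exclude that.

Timing deserves a look too. With divisions roughly daily, unintegrated plasmid fades within a week, while colonies need two, so they will mainly come from stable expressers. Losing the extra calmodulin could hide a real effect, but cannot create one here. Saturation is similarly harmless: seeding roughly 10,000 cells at an illustrative 1–3% efficiency gives 100–300 separable colonies, with counting noise of about 6–10%.

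You should therefore see plenty of colonies with v-Myc plus empty pRc, and about the same number with v-Myc plus calmodulin, with a ratio scattering around one across transfections. Vector-only and calmodulin-only cultures should give none or almost none. v-Myc alone is enough to transform quail embryo fibroblasts, and your assay should correctly show that the added calmodulin makes no difference.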